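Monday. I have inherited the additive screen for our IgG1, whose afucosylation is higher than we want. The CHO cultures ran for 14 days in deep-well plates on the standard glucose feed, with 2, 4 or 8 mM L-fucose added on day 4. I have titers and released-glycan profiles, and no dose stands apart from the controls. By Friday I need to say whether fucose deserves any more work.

A flat response to small fucose boluses only shows that fucose was inactive under that regimen. These cells received far more glucose than fucose, and fucose may still work as a substantial share of the feed. I need another plate before rejecting it.

From day 4, I will replace 8, 17, 33 or 67% of the glucose mass at every sugar feed. Where a well normally gets 12 mg, the 33% condition gets about 4 mg fucose and 8 mg glucose. Controls stay on glucose alone.

Fucose is poor fuel, so I must follow residual glucose, along with viability and osmolality. If glucose runs out, I will lower the fraction, since top-ups would alter the ratio.

My readout will be total afucosylated minus high-mannose glycans, normalized to controls afterward. I want the smallest useful fraction, because high ones can cost about a fifth of the titer.

Other labs have had mixed outcomes, and ratio has not been separated from dose and timing. I will check with matching fucose additions over full glucose.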